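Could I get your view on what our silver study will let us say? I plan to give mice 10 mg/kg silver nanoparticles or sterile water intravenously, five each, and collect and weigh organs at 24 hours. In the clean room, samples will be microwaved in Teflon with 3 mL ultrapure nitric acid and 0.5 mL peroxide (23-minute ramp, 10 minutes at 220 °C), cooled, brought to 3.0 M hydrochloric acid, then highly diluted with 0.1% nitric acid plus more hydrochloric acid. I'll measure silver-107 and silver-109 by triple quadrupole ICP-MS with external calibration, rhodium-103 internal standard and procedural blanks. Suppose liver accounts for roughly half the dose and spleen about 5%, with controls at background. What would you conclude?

The main chemical question is whether silver stays dissolved. Tissue chloride can precipitate silver chloride from a nitric acid digest, causing low recovery. Bringing the digest to 3.0 M hydrochloric acid, however, converts it to soluble chloro complexes. A 25 g mouse receives about 250 micrograms, so even the whole liver would contain only about 125 micrograms. Subsequent high dilution with added hydrochloric acid leaves trace concentrations that should remain soluble. Substantial loss is therefore unlikely, and a spiked tissue digest would document recovery.

Contamination or matrix effects could also shift the result. Contamination would have to contribute micrograms to treated samples while sparing controls and blanks, which is implausible. Thorough digestion, dilution and rhodium correction should keep matrix bias to roughly several percent, while agreement between the two isotopes checks for interference. Neither effect could plausibly create a tenfold difference between organs.

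The supported conclusion is that the liver is the main site of silver retention at 24 hours, with a smaller share in the spleen, consistent with clearance by resident macrophages. Because the spleen weighs roughly a fifteenth as much as the liver, its concentration per gram may be similar or higher, so both concentration and percentage of dose should be reported. The measurement is total silver and does not distinguish intact particles from dissolved or transformed forms. The remaining 45% or so may be in other tissues or excreta, and cannot be assumed to have been eliminated.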